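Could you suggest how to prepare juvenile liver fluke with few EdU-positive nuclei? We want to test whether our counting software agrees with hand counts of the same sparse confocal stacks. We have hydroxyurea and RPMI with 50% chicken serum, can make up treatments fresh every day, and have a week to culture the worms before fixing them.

Hydroxyurea's instability needn't trouble you, since you can renew it daily.

A week of strong inhibition does raise the possibility of harming cells and misreading their loss, as when barium chloride kills muscle stem cells and activation seems sluggish. In fluke, labelling stays scarce three days after a week at 25 mM, despite renewed growth, so demanding a transcript rebound could reject true neoblast genes.

That mistake requires an inference about the missing cells, and you make none. Whether they are paused or dead, person and software count the same image. Use 25 mM hydroxyurea for seven days with continuous 500 µM EdU, expect roughly a seventh of the untreated count, then fix, image and compare.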